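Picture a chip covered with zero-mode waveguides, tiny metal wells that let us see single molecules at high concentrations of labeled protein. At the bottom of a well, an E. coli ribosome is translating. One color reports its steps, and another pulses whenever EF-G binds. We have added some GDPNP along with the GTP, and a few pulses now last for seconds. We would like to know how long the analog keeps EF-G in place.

Measure those pulses at three or more GDPNP:GTP ratios, and let each ratio have its own slow lifetime. You might expect the mixture to decide only how many factors arrive carrying analog. But the pocket appears to exchange nucleotide while EF-G sits on the ribosome. Catch a GTP, and the factor can hydrolyze it and go. Catch another GDPNP, and it waits again. Going from mostly GTP to mostly analog can therefore make stalls several times longer, and putting the ribosome in a waveguide does nothing to prevent that.

So load chips at, say, 1:10, 1:2 and 3:1, keeping total nucleotide unchanged, and load another with just GTP.

Plan the acquisition around τ ≈ τ0(1 + aR), where R is your ratio, τ0 is the inverse of the analog's off-rate, and a describes how well it is captured compared with GTP. This guide has not been validated, so start with a = 1 and leave twofold headroom.

Now set the light. A twenty-second stall watched with a twenty-second dye looks like ten seconds, because the rates add. Aim for a bleaching lifetime ten times your longest expected dwell, or subtract the bleaching rate. Watch for several minutes, and censor pulses that outlast the recording.

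Next, use the stepping channel to select productive pulses, timing each from step to departure. Unproductive visits would swamp the long ones. For each chip, use maximum likelihood to fit p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast), where f is the slow fraction.

Did only f increase? That fits EF-G leaving with its analog. Did τslow increase too? That supports exchange, so state the ratio beside the lifetime. Remember that you have not seen the swap itself, and check that pulses are unbroken, since a gap could conceal a new protein.

Last, count complete long pulses per recording, and let that count choose your working mixture.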